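How can a gene that is switched off stop yeast from growing? If it encodes a potent enzyme, slight leakage is probably enough. Even a catalytically disabled version can halt growth when strongly expressed, probably because it retains a trace of function, making catalysis appear unnecessary.

A small deletion can mislead too. Trimming one residue from the docking tail of the yeast proteasome subunit Rpt2 leaves the complex apparently stable, perhaps because the rest still grips. Removing all three exposes a weakness. In both examples, the supposed negative condition is an unreliable zero.

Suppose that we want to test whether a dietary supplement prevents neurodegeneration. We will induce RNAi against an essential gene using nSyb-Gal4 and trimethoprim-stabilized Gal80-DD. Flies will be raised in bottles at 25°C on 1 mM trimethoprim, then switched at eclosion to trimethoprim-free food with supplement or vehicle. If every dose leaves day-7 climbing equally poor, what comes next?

A prevention test assumes that the insult is held at zero beforehand, yet an incompletely stopped process can do much of its work. Gal4 here resembles the leaking gene or the gripping tail. Neurons may be damaged before treatment begins, and a useful supplement could be rejected.

The drug-stabilized repressor only partly silences nSyb-Gal4 at 25°C. We can't delete a driver that adults will need, but cooling reduces its escape.

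1. Rear knockdown and control-RNAi crosses on 1 mM trimethoprim at 18°C, allowing about three weeks.
2. Examine larvae for the knockdown's cellular phenotype, which can appear despite a negative reporter.
3. At eclosion, move adults to trimethoprim-free food at 25°C.
4. Measure day-1 climbing, because normal eclosion doesn't establish health.
5. Retest the supplement once starting performance matches controls.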